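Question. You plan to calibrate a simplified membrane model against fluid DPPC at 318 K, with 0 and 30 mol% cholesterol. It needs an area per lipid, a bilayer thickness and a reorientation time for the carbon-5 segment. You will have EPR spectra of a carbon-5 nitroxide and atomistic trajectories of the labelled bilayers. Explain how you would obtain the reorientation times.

Model answer. The required time belongs to an unlabelled molecule, whereas the experiment watches a reporter. A reporter can share its neighbours' range of motion without sharing their pace. Nor does range determine pace, because relaxation also depends on how quickly that range is explored.

Here, scaling the lipid's time by the nitroxide's slowdown risks making the cholesterol-containing model too sluggish. Calculating it from order, using a cone model with a fixed diffusion coefficient, risks making it too fast.

In simulated fluid DPPC, cholesterol strongly orders the upper chain yet leaves the segment's effective correlation time nearly unchanged, while the nitroxide slows about twofold. The speed-up predicted by the cone model does not appear. The cause is unknown and results from other labs are mixed, so this must be checked in the trajectories at hand.

I would define the host axis u as the normalised cross product of the two C–H bonds at sn-2 carbon 5. For each composition, I would calculate C(t) = ⟨P2(u(0)·u(t))⟩, confirm that it reaches a plateau, and fit

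C(t) = (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S².

The plateau gives the order parameter S. The time to use for calibration is obtained separately, as wτ1 + (1 − w)τ2.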